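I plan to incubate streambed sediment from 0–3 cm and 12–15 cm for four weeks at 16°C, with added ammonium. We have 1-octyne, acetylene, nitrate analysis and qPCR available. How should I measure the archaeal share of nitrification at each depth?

Any selective inhibitor invites you to count its target as zero, yet a partly suppressed population can still do plenty. Similarly, a nominally repressed, hyperactive enzyme for moving DNA can wipe out the bacteria carrying it, probably because a little is still made.

Here, bacteria escaping octyne would be scored as archaea. Even replenished 4 µM octyne can leave them substantially active in sediment, and weaker inhibition near the surface can create a false depth trend.

Run uninhibited, octyne, acetylene and no-ammonium bottles for each layer. Measure nitrate, plus initial and final bacterial and archaeal amoA gene counts. Bacterial growth with nitrate production under octyne signals escape. In that case, fit the treatments together with a growth model, estimating inhibition separately for each depth before calculating shares.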